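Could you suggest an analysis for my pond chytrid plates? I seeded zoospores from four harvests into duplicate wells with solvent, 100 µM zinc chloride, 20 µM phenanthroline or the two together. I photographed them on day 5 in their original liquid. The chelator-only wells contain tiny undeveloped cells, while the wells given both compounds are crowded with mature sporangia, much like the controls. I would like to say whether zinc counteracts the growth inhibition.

Coverage in images like yours builds up as small spores enlarge into sporangia. Until that happens, living and dead cells occupy similarly little space. This causes trouble when the metal-treated wells also fail to develop, because any benefit to survival stays hidden until the chelator is removed and the cells have several days to recover.

Your combined wells have already produced mature sporangia. There is no arrest concealing the benefit, so go ahead with the photographs you have.

First, apply one segmentation procedure to all images, excluding any precipitate. Next, take the mean area fraction for zinc plus phenanthroline and subtract the mean for phenanthroline alone. Obtain a confidence interval from a beta mixed model, with the two treatments and their interaction as fixed effects and harvest as a random effect. Show both controls alongside, and adjust for multiplicity if you test several contrasts.

If the difference holds up, write that zinc supports growth during exposure. Avoid calling the undeveloped cells dead or claiming a zinc-dependent enzyme as the target, since the metal could just be tying up the chelator.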